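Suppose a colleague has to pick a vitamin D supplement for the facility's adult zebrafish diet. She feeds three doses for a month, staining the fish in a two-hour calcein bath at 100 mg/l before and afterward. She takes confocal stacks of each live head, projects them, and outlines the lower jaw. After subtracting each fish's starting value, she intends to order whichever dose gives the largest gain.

Review: Her ranking could reflect skin. Calcein also labels the caps of breeding tubercles on the jaw, and adult patches can go dark overnight, then become stainable 7–14 days later. A patch that is dark only at the first session creates a false gain, which baseline subtraction cannot remove.

She should inspect a few stained fish per diet from below and sideways, and compare values with and without any glowing surface patches. If the difference matters, she should first try masking the epidermis in each stack, using orthogonal views before projecting, and rank the doses on the underlying bone.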